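A heavy band on a gel is easily read as proof of a fast reaction. With SpyCatcher and SpyTag, protein partners that lock together permanently, some of that band may have formed after the experiment ended. Samples boiled in detergent and then stored can keep coupling, possibly because SpyCatcher folds up again.

The opposite error awaits those who assay carboxylase enzymes in hot cell extracts. The product can decompose into an acid that their detector cannot see, making a busy enzyme seem idle. One signal grows and the other fades, but both reflect chemistry that nobody intended to include.

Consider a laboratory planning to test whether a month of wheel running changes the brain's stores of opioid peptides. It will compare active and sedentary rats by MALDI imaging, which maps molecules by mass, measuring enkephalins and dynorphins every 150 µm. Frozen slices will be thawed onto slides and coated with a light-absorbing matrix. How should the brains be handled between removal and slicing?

Along that route, the molecules of interest stay mixed with agents that can alter them. Unless those agents are disabled, every opportunity to react leaves less starting material and more product.

The agents here are peptidases, the tissue's peptide-cutting enzymes. They operate until the brain freezes and probably revive on the slide. Intact peptides disappear like the carboxylase product, while fragments build up like the gel band. Stores would be underestimated in both groups, and a real effect of exercise could sink below detection.

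Snap-freezing, even one minute after decapitation, does not prevent this. Heat does, because although it may stop SpyCatcher only temporarily, it inactivates these enzymes for good. The laboratory should place each whole, fresh brain in a conductive stabilizer at 95 °C within one minute, keeping the delay identical between groups, then complete the cycle and freeze for storage at −80 °C. It can expect two- to sixfold more signal from many intact peptides, with slight drying and flattening that leave 150 µm maps usable.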